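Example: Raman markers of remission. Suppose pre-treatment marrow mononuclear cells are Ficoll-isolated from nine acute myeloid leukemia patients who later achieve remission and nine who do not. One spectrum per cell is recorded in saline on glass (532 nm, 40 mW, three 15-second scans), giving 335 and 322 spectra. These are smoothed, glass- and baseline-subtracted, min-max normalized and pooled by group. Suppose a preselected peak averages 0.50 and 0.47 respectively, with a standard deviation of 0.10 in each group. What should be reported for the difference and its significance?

Report a difference of 0.03 normalized units, or 0.3 cell-level standard deviations, and state that its significance cannot be determined from these pooled figures.

Treating all 657 spectra as independent gives a standard error of 0.0078, t of about 3.8 and p of about 0.0001. However, remission is a property of the patient, and cells from one marrow share their biology and preparation. There are only nine independent units per group.

With about 36 cells per patient, even slight clustering matters. If differences between patients account for just 10% of the variance, the variance of the difference rises roughly 4.5-fold. Then t falls to about 1.8 on 16 degrees of freedom, and p is roughly 0.09. Leukemias differ enough that this much clustering, or more, is quite plausible.

Average the peak within each patient and compare the nine means with the other nine, or fit a mixed model with patient as a random effect. Report the confidence interval and p value from that analysis.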